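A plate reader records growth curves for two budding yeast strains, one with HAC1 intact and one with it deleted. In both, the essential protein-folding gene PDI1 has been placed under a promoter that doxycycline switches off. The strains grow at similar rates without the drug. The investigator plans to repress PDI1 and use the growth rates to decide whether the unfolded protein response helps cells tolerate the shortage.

Each growth rate reflects both the enzyme remaining and the cell's ability to compensate. Let x be the remaining enzyme, scaled so that 1 just supports normal growth without compensation. Suppose the protective response makes that remainder c times as effective, with c greater than 1.

In this illustrative model, growth relative to untreated cells is min(1, x) for the mutant and min(1, cx) for wild type. The observable gap is therefore:

gap = min(1, cx) − min(1, x).

When x is at least 1, the gap is zero. When x is below 1/c, it equals (c − 1)x, which vanishes as x approaches zero. Switching the promoter fully off can thus make the strains look identical however large c is, because compensation needs some enzyme to work with. The gap peaks at x = 1/c, just where wild type starts to slow.

That result dictates the procedure.

1. Grow the HAC1-intact strain across a broad range of doxycycline concentrations. Keep the inoculum and pretreatment time fixed, allowing existing enzyme to dilute out.
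2. Fit exponential growth rates and compute the fractional loss, 1 − (treated rate / untreated rate).
3. Choose a concentration at which that loss is small but reproducible. This choice largely determines whether a difference can be seen.
4. Measure both strains there and at a second partial dose, using independent cultures. Include native-promoter controls to detect effects of the drug itself.
5. Compare the strains' fractional losses, with confidence intervals across cultures.
6. Measure PDI1 mRNA to check that repression is comparable.

Two flat curves call for less doxycycline, while two unaffected curves call for more. Real responses are smoother than this model, and c is unknown, so the useful concentration has to be found by measurement.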